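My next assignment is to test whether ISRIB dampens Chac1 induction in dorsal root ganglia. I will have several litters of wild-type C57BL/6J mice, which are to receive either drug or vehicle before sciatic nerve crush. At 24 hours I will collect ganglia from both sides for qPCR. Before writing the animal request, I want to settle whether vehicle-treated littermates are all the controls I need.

A hasty reading of "no difference" would wrongly dismiss the drug if my controls had no ATF4 response to suppress. That risk arises with the Atf4 floxed allele MGI:4360510, whose homozygotes, in at least one colony, lack detectable induction in injured ganglia without Cre.

My mice are wild type, however. Their Atf4 gene is unmodified, and such mice make the protein 24 hours after crush, so I have no allele to validate. I will randomize within litters, compare injured with uninjured sides, and use the vehicle-treated littermates as my controls.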